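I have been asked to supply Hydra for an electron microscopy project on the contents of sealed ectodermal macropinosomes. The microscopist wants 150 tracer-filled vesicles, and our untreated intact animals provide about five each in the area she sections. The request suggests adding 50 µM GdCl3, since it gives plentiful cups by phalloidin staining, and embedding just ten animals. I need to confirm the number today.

She needs sealed vesicles, so I must ask what phalloidin tells me about those. It shows cups present at fixation, and their number depends on how long they persist as well as how often they start. Some may never close.

For this treatment, the distinction matters. Gadolinium at 50 µM greatly increases cups in intact Hydra, but filled macropinosomes show no detectable increase after 20 minutes in dextran. The evidence covers one dose and pulse length, so a modest gain remains possible, but I cannot budget on it.

My number is therefore 150 / 5 = 30 animals, treated or otherwise. Ten would probably give her about 50 vesicles, and we would discover that only after sectioning.

To justify fewer, I would pulse treated and control animals in parallel, wash, and compare filled vesicles across three or more independent preparations of about ten animals per condition. I would include pH-insensitive dextran, since her tracer does not depend on acidification.

I will confirm 30 and check the first batch's yield. If she later wants open cups, gadolinium will be useful.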